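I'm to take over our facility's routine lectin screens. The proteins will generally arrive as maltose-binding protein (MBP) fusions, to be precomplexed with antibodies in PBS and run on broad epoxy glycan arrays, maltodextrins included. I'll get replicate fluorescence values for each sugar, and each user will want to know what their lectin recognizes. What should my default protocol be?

MBP binds maltodextrin spots itself, and 10 mM maltose leaves some of that signal on maltotriose and longer chains. I'd be sending users false specificities. Maltotriose removes it, so my default is 10 mM maltotriose during binding, plus competitor in the washes. Suspected glucose or α-glucan binders might be inhibited, so those I'll test MBP-free, without competitor.

Each fusion gets a tag-only control, matched for molarity and detection, with and without maltotriose. I'll release a hit only when all its replicates are positive and the blocked tag shows nothing there.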